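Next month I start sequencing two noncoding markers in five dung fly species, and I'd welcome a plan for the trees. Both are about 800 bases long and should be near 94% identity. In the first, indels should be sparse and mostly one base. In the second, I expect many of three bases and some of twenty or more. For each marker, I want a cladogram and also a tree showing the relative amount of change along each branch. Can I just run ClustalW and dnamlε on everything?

Only one of your four trees is a good candidate for dnamlε.

For the first marker's cladogram, start with gaps as missing data. High identity makes counting gaps look harmless, yet in small simulated families at 94%, ClustalW's errors consume the whole improvement in branching order, perhaps by merging unrelated positions into single columns.

For that marker's branch-length tree, start with dnamlε. When indels are mostly single bases, its advantage on a joint measure of branching and relative lengths withstands automatic alignment. At your identity, it amounts to about 10% less error.

For the second marker, treat gaps as missing in both trees. Even with a perfect alignment, mostly three-base gaps leave almost no gain in branching order, and a tail of long gaps turns it into a loss. Both patterns also worsen the joint measure.

I would not assume that the first marker will follow the simulated pattern exactly, so check it before you commit:

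1. Make a preliminary tree to obtain a plausible shape and branch lengths.
2. Evolve about 300 families on that tree and close alternatives, with 800 bases, 94% identity and the expected indel frequency and sizes.
3. Take out every gap and align the sequences afresh with your own ClustalW settings. Without this, you would be testing a pipeline that never misaligns anything.
4. Build trees from each new alignment under both gap treatments.
5. Record whether each topology is correct. Separately, scale the true and inferred trees to a total length of one and calculate the branch-score distance between them.
6. For each measure, average the per-family differences between methods. Accept dnamlε only where its lead exceeds about twice the standard error.

Unless that check changes the ranking, use dnamlε for the first marker's branch-length tree and treat gaps as missing in the other three.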